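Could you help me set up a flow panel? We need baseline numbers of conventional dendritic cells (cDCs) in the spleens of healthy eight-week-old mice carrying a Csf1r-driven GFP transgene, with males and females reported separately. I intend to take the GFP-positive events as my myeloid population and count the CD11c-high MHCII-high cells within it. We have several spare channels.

In one CSF1R reporter chicken line, some splenic cDCs barely fluoresce, so starting from the reporter undercounts them. That makes it a risk in your mice, though it doesn't establish a loss. Use your spare channels to identify cDCs independently: from all live singlets, exclude B cells, T cells and macrophages, then take CD11c-high MHCII-high cells. If you need the GFP gate, first run about three mice per sex and a wild-type control, without a GFP threshold, and count the cDCs outside it. Unless that loss is negligible in both sexes, count without it.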